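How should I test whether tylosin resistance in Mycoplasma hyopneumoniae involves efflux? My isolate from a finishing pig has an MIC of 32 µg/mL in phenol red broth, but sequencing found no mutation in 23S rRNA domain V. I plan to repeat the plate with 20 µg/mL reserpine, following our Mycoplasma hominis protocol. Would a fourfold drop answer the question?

Best answer: Use 5 µg/mL instead. At 20 µg/mL, reserpine itself inhibits M. hyopneumoniae, so wells acidify late and the MIC can fall without any pump being blocked. The lower dose can spare growth and still cut some macrolide MICs several hundredfold.

Evidence for that dose is narrow, so grow your isolate without tylosin at 0, 5, 10 and 20 µg/mL, keeping solvent equal. Take the highest dose that causes no color delay, going lower if necessary, and confirm it by colony counts. A repeatable drop of fourfold or more then suggests efflux.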